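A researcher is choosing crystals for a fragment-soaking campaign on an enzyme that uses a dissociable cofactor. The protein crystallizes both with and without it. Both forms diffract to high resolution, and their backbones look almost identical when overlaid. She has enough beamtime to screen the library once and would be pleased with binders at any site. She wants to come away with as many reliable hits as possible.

Question 1. Most people would first try the apo crystals, to keep every pocket available. Why might that disappoint?

PanDDA looks for places where one crystal's density differs from the average of many. Loops that normally close around the cofactor may settle differently in each apo crystal, and those differences are flagged just as ligands are. False events can then far outnumber true ones, however good the resolution or overlay. She should favor the cofactor-bound form even though any site would do. The cost is usually small, since a widely shared cofactor pocket tends to yield unselective ligands.

Question 2. How should she choose and prepare her crystals?

She should look closely at both cofactor sites for unbuilt residues, poor density and raised B-factors. If the cofactor steadies the region, or she cannot tell, she should saturate the protein before setting drops. Occupancy is L/(L + Kd), with L the free cofactor in the drop and Kd the dissociation constant, and it should exceed 95%. With NAD, 5 mM for 20 mg/ml protein is a reasonable start. Waiting 15–30 minutes on ice is optional. Substrates and inhibitors stay out because they would block useful pockets. Apo crystals make sense if she wants the cofactor site itself or their pilot background is clean, and grouping datasets by conformation may then help.

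Question 3. What should she check before and after screening?

This advice rests on little direct evidence, so she should test it on her enzyme. For soaks of 100 mM fragment and 10% DMSO lasting 24 hours, she first runs a matching blank, confirms bound cofactor and ordered loops, and supplements the soak if cofactor is lost. Next she analyzes around 40 solvent-only crystals with a few fragment soaks. If the same loops keep being flagged, she completes the ground-state model and switches protein state if that fails. After screening, she inspects extra density next to clear ligands, which can reflect real conformational changes. Weak hits seen mainly in event maps deserve caution, and inhibition needs its own assay.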